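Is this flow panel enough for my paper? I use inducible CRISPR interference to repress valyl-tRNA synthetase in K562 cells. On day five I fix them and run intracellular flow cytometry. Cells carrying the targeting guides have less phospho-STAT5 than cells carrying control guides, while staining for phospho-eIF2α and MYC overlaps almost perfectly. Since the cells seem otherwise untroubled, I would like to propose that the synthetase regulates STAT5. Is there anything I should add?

Add a measurement of protein synthesis. After days without a synthetase, cells can lose roughly two-thirds of their translation while such markers look normal. Phospho-eIF2α reports only one route to inhibition, and MYC abundance reflects synthesis divided by a degradation constant that may adapt. The evidence comes from immunoblots in a narrow setting, but a cytometer also reads levels, so check your own cells.

On day five, label cultures carrying each guide with [³⁵S]methionine/cysteine for two hours in complete medium. For background, give control cells 100 µM cycloheximide 30 minutes beforehand. Count acid-precipitable label per cell and calculate (targeting − background)/(control − background). Do the same for any comparison synthetase, since equal repression need not cause equal deficits.

If synthesis is down, find cycloheximide doses that bracket the deficit and maintain them for all five days, renewing drug and medium daily. Repeat with lactimidomycin, and report phosphorylated STAT5, total STAT5 and their ratio.

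If the drugs mimic repression, reduced translation could explain your result. Otherwise, general inhibition is unlikely, although selective loss of a STAT5 regulator remains possible.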